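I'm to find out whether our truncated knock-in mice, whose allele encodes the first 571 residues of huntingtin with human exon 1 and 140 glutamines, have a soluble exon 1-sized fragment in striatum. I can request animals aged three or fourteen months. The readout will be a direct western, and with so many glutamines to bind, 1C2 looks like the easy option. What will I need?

The antibody matters most, and the long repeat is no guarantee. In truncated 140Q brain, 1C2 can miss this fragment, whereas mEM48 shows both its soluble and aggregated forms. A hidden epitope might explain that, but so might a simple difference in sensitivity. My allele retains the mEM48 site, so I'll begin at 1:50 and adjust for our stock.

I want the younger animals, because the soluble striatal band fades as aggregates build up and may be gone by twelve months. I'll sonicate in RIPA, load whole lysate on a 4-12% Tris-glycine gel, and transfer with the stacking region attached. The membrane must be nitrocellulose, since PVDF can lose the fragment while keeping longer forms.

I expect roughly 50 kDa on this gel, which is also where mouse IgG heavy chain runs. Labs don't all agree about these antibodies, so I'll probe duplicate lanes of knock-in, wild-type and diluted repeat-matched R6/2 lysate with each. I'll call the fragment present if a band matches R6/2 and wild type lacks it.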